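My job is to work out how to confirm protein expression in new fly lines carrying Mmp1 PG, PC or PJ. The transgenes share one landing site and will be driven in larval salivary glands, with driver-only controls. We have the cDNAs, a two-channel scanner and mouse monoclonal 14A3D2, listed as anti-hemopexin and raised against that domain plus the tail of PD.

Position effects would be the usual concern, but the common landing site removes them from this comparison.

I am more uneasy about using one test for three versions of a target. When a test depends on a feature that only some versions have, the others get recorded as missing. Plankton counters meet this with Richelia, a diatom symbiont spotted by its orange glow. In some blooms it inexplicably glows red, and its hosts look vacant on filters.

My equivalent of the orange glow is the epitope, which could lie anywhere in the immunogen, including the spliced tail. I could throw away a good line because its protein lacks that piece. Indeed, 14A3D2 is known to detect PF and PC but not PJ. The probable site is a stretch of about 30 residues just after the hemopexin domain, shared by the two that react.

So I will translate the inserts and align each against the whole immunogen, ignoring the names. PG is the same protein as PD and PF, so 14A3D2 will serve for it, as it will for PC. For PJ I will obtain a common-domain antibody and first check it on tagged PJ expressed in cells, alongside empty vector. If its band coincides with the anti-tag band, I will use it to score the PJ lines.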